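Dear student,

Can a cell hold its usual amount of a protein and still stain blank? In patient fibroblasts, antibodies reveal the copper pump ATP7A mainly when it gathers in the Golgi compartment. Scattered through the cell, it looks absent. Any test that demands something extra can miss what is there.

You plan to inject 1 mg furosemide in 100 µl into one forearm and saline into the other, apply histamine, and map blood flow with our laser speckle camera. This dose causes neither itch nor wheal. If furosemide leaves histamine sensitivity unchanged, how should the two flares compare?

Itch and wheal are your stain. One requires perception and the other leaking fluid, and vessels can widen without either, possibly through nerve activity too weak to feel. I suspect the furosemide flare will be larger, inviting a false claim of sensitisation.

Skin without itch or wheal can still flare. On laser Doppler images, 100 µl of saline gives about 3 cm², and your dose can add 3–4 cm². Laboratories disagree, and your camera may give different areas, so check first. Image drug alone and saline alone before injection and every minute for ten minutes. Then subtract their difference from the difference after histamine, remembering that overlapping flares may not add neatly.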